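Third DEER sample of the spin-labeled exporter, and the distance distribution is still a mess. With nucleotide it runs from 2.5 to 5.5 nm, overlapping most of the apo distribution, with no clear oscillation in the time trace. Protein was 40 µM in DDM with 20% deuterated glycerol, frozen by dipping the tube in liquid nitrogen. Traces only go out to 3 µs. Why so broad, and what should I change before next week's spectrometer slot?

My best bet is a mixture of open and closed transporters, blurred further by the short trace. At 3 µs, widths are only reliable to about 4 nm and mean distances to roughly 5 to 5.5 nm.

Trap the protein properly first, since plain MgATP allows turnover. Use 5 to 10 mM MgATP with 2 mM freshly boiled vanadate for 5 to 10 minutes at a temperature where it is active, or use a catalytic glutamate mutant with ATP. Check beforehand that the labeled protein has vanadate-sensitive ATPase activity. If it is inactive in DDM, add lipids or move to nanodiscs.

Next, aim for 5 to 6 µs traces at 50 K by making the buffer in D2O. Dropping to about 20 µM and taking only the gel filtration peak also helps, because clustered protein shortens the echo decay and adds spurious distances. Freezing in cold isopentane is worth trying, but matters less.

Floppy labels are the other likely cause. Simulate rotamers in MMM or chiLife on open and closed models, and choose new sites on helices if the predictions already overlap.

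Bring apo and trapped samples from one batch, and run the trapped one first. If it narrows, you had a mixture. If it stays broad despite full inhibition and a longer trace, change the labeling pair.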